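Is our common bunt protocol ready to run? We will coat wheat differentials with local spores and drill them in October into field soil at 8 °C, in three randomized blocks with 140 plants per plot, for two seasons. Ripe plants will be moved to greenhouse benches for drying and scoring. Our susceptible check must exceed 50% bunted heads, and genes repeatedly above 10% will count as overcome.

A greenhouse appearing alongside a field cutoff makes me ask where the plants develop, since artificial rearing often leaves organisms more vulnerable. Wheat given long, constant chilling and then grown indoors can exceed 10% despite passing outdoors, probably because the cold weakens some resistances. Such failures are unconfirmed.

That effect needs the artificial conditions to act while plant and fungus are growing. Your plants come inside ripe, when each head is already bunted or healthy.

This is a field trial, so go ahead. Count any head with a bunted spikelet, divide by total heads, and apply your 10% rule as written.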